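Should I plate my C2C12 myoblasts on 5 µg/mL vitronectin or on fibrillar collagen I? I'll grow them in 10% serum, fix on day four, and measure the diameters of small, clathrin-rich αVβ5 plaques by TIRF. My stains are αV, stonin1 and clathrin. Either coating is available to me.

Confusing plaques with focal adhesions is a common concern, but your stonin1 stain distinguishes them.

Pairing a classical ligand with a short culture can disappoint, since prompt binding doesn't guarantee prompt assembly. That matters when the desired structure comes late. Large, mostly clathrin-free αVβ5 networks take about ten days on vitronectin, whereas fibrillar collagen gives them in one to three, for unknown reasons.

You want the small, clathrin-rich plaques, however, and vitronectin is suitable for those. Small reticular adhesions appear on it at around four days, which matches your schedule. Coat at 5 µg/mL, fix as planned, and measure the plaques that carry all three of your markers.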